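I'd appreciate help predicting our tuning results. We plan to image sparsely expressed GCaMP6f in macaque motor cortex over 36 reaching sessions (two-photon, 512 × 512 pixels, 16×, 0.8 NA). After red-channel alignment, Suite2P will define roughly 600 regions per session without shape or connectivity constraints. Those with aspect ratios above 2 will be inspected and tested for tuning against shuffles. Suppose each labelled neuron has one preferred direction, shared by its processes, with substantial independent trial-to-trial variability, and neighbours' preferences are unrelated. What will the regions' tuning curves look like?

Suite2P groups pixels whose fluorescence fluctuates together. Could it merge differently tuned neurons? That would require strongly correlated activity or extensive spatial overlap. Here, unrelated preferences and substantial independent variability give neighbours distinct time courses, while sparse labelling limits overlap. Pixels from one neuron's processes share their fluctuations, so even elongated or disconnected regions should usually represent one cell, and mixtures should be uncommon.

Expect mostly single-peaked tuning curves, each reflecting the parent neuron's preferred direction, with preferences varying from region to region. Regions from the same neuron will have matching curves, and those with adequate signal should pass the shuffle test, while dim ones will look noisier.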